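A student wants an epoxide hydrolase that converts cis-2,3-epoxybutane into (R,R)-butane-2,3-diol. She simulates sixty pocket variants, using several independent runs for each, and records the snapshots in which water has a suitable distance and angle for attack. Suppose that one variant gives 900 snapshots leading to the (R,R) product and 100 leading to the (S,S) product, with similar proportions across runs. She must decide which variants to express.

**Question 1. Is counting these near-attack conformations a suitable screen here?**

Yes. Counts become untrustworthy when the reacting atoms bear bulky or conjugating substituents, such as aryl rings. Crowding and orbital overlap that arise late in the reaction can then determine the product, and the competing transition states must be compared quantum mechanically. Each of her epoxide carbons carries only a methyl group and a hydrogen, so she can use the ordinary screen.

**Question 2. What does it predict for this variant?**

The enantiomeric excess is approximately the difference between the two counts divided by their sum. That gives (900 − 100)/(900 + 100) = 0.80, or 80% in favour of the (R,R)-diol. Agreement between runs suggests that no single trapped trajectory dominates the figure.

**Question 3. How should she proceed?**

She should score all sixty with identical geometric criteria and rank them by predicted excess. Variants that hardly ever reach an attack geometry deserve lower priority, because their ratios are noisy and they may be slow. She should then express the leaders and measure their products by chiral gas chromatography.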